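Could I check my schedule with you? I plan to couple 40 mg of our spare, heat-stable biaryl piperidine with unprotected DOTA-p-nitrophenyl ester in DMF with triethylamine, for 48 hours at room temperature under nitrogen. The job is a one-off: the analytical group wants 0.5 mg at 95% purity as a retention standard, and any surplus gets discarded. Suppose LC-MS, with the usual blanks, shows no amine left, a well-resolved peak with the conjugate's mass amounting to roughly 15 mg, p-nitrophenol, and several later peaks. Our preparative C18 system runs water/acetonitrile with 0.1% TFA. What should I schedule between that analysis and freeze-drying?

You would have about thirty times the material you need, so the question is whether anything could spoil a small, pure cut between the column and the dry vial. The later peaks could be products bearing more than one piperidine, or other by-products of the activated ester. Identifying or recycling them might matter if you needed yield, but your amine is spare and the surplus is going in the bin. They only need washing off the column, and the p-nitrophenol goes to waste too, since your product is well resolved.

Could the mixture keep changing while it waits? With the amine gone, leftover ester should mostly hydrolyse once you add water, giving DOTA and more p-nitrophenol. Your conjugate is a tertiary amide and should comfortably survive both that and hours in dilute TFA, even as the acid concentrates during evaporation. A separate quench or aqueous extraction gains nothing, and extraction could lose such a polar compound.

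The empty chelator deserves a little more thought, because it can collect metal from steel, glass and water, and a complex could have a different retention time. However, your eluent is near pH 2, where the macrocycle is protonated and takes up traces of metal slowly at room temperature. The contact is brief, and you would be loading milligrams against those traces. I would not add metal scavenging or column passivation. Likewise, isolating a TFA salt of uncertain water content would matter for a quantitative standard, but it will not affect retention once the sample meets their mobile phase.

Schedule one preparative run. Dilute a portion, perhaps a third, with your aqueous eluent so that it is acidic and the DMF does not distort the peak, then filter and inject. Collect the centre of the product peak, confirm mass and 95% purity by analytical LC-MS, and freeze-dry the passing fractions, removing some acetonitrile first if they will not stay frozen. I am confident that half a day will cover it.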